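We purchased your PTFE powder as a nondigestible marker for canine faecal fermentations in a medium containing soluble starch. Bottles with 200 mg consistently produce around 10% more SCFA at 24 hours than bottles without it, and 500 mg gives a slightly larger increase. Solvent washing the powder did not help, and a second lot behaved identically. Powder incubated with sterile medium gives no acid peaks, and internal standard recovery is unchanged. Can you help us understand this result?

The increase is probably real and caused by the powder's physical presence. Inert particles can modestly raise SCFA production in carbohydrate-fed cultures, more so with greater mass or finer size, which fits your dose response. This doesn't hold in every lab, so confirm it for PTFE and your canine cultures as below. PTFE isn't fermented, and your checks make contamination or an assay artefact unlikely. The mechanism is unproven, but there are three plausible causes, likeliest first.

- Bacteria and starch collect on the particles, speeding fermentation and cross-feeding. Less powder or a coarser grade should reduce this.
- The poorly wetted surface helps bubbles form, lowering dissolved hydrogen and carbon dioxide and shifting the products. Consistent shaking and venting should narrow the gap.
- Floating powder changes mixing or disperses faecal clumps. Homogenising and straining the inoculum should help.

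To separate them, run one inoculum in triplicate in your starch medium with no PTFE, 200 mg of powder and 200 mg of coarse PTFE pieces, both static and shaken. A similar rise with washed glass beads of the powder's size would suggest a general particle effect. Measure SCFA, lactate, pH and gas at 6, 24 and 48 hours. A powder effect that survives shaking favours attachment, while one that disappears favours gas release or mixing. If the controls catch up by 48 hours, only the rate has changed. Leave the powder under anaerobic gas overnight beforehand, since it traps air.

For routine work, put the same small amount of the same grade in every bottle, including blanks. If the marker only corrects for recovery during sample processing, add it after stopping fermentation, which avoids the problem altogether.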